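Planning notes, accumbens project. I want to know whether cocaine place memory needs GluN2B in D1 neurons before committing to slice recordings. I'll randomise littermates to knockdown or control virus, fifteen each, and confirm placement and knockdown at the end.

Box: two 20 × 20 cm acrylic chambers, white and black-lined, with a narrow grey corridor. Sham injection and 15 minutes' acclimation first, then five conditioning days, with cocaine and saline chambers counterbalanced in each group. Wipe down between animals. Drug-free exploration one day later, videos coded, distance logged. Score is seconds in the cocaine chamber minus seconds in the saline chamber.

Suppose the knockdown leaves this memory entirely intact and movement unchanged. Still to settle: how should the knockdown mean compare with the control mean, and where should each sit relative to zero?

The knockdown and control means should be about equal, and both should sit above zero. Each group learns to associate one chamber with cocaine, and with memory and movement intact, each should spend more time there. The difference between groups should be near zero, within sampling error.

Could a natural liking for the black chamber distort this? Mice may well favour it, but that adds to the score when cocaine is paired with black and subtracts when it is paired with white. Counterbalancing within each group cancels most of that in the mean. Fifteen mice split eight to seven, so even a 150-second bias would leave only roughly 10 seconds, and using the same split in both groups makes that residue common to them. Chamber bias could widen the scatter, but it would not change the expected pattern.

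I'll keep the box and score as planned, compare each mean with zero, and report the group difference with its confidence interval. Two similarly positive means are what intact memory predicts.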